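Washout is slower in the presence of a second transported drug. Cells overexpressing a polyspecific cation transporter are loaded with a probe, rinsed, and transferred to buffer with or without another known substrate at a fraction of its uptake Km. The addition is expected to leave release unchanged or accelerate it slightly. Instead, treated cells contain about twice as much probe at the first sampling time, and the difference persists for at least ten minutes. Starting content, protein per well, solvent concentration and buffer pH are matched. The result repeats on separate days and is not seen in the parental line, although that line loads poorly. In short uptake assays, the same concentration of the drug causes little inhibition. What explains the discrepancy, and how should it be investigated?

The likeliest explanation is that the drug accumulates through the transporter and competes with the probe at the inner face. Membrane potential can concentrate a cation roughly tenfold, and inward-facing affinity may differ, so short uptake assays can underestimate this inhibition. The poorly loaded parental line excludes little.

A twofold gap that appears immediately and stays constant also suggests a measurement artifact. Check this first by spiking finished control extracts with the drug at its measured cellular level. With LC-MS, inspect raw areas for internal standard suppression, which better separation or a coeluting isotope-labelled standard should fix. True retention must also leave less probe in the medium.

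Next, sample cells and medium at 0, 15 and 30 seconds and 1, 2, 5 and 10 minutes. Compare no drug, drug in the chase only, and drug preloaded then removed, normalizing to starting content. Include a full blocker to define passive leak. Internal competition predicts immediate slowing after preloading, and an effect that tracks cellular drug content.

Slowing that requires external drug instead suggests trans-inhibition, in which the drug-loaded carrier returns inward more slowly than the empty one. In either case, establish substrate status by direct uptake rather than counterflow. If the mechanism remains unclear, use membrane vesicles to control each side separately.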